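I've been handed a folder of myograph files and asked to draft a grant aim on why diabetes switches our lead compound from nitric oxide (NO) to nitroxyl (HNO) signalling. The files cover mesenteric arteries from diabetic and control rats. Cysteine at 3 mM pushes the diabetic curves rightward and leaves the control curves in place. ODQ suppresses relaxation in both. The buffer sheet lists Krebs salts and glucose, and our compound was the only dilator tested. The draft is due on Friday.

The whole aim rests on HNO being absent from the control response, and I can't establish that. I see no chelator on the sheet. Without one, even Angeli's salt can escape cysteine in healthy arteries while being inhibited in diabetic ones. A compound releasing HNO in both groups could therefore give exactly these files. ODQ doesn't help me, since it inhibits responses to both mediators.

I'll label the control result inconclusive, state the buffer, and request these repeats:

1. We need EDTA throughout, starting at 26 µM.
2. Both groups need full curves to our compound and Angeli's salt, with and without five minutes of 3 mM cysteine. Unless Angeli's salt is inhibited, I can't interpret that group's null.
3. We should probe NO separately with 100 µM hydroxocobalamin for 15 minutes, checked against DEA/NO.

I'll calculate control minus treated pEC50 and the change in maximum, with confidence intervals, because either can reveal inhibition. Even cysteine inhibition will only support HNO involvement. Friday's draft will ask whether the mediator changes, with the mechanistic work conditional on the answer.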